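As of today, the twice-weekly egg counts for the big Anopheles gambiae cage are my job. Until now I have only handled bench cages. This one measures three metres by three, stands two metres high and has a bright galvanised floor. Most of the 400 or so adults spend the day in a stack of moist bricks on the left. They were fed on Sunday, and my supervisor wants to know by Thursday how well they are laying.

My instinct is to leave a dish and shut out every light, but that would be a poor choice here. A 16 cm dish offers 0.02 m² among nine square metres of metal that may look like water. Females often lay on such floors, and I could end up blaming Sunday's feed for a sparse paper.

What matters most is that the dish stays dimly lit throughout the night. On Wednesday afternoon I will lay filter paper over a wet sponge in the dish, put it by the bricks and clamp a small, cool lamp above it. The beam should touch as little metal as possible. I need a socket that bypasses the timer, since the ceiling lights will go off as always. Their dusk fade would not single out the dish anyway.

On Thursday I will lift the dish, turn off the lamp and search the floor before reporting anything. No best brightness is established, so I will begin with the dish barely picked out and try other settings if I find stray eggs.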